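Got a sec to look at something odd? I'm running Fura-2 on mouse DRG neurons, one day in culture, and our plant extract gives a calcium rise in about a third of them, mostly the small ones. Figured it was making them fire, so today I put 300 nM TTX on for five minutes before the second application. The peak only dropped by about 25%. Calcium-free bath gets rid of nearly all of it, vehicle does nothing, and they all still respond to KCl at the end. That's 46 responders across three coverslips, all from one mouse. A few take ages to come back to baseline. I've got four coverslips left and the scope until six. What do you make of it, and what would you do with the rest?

My bet is a calcium-permeable channel, probably TRPA1 or TRPV1. Firing could still contribute, because small neurons have TTX-resistant Nav1.8, and your 25% drop could just be desensitisation.

I'd use one coverslip for two applications without TTX, to see whether the peak falls anyway. On the other three, add a blocker five minutes before the second application: 30 µM HC-030031 for TRPA1, 10 µM capsazepine for TRPV1, and both together. If you have neither, 10 µM ruthenium red is a less selective fallback.

Finish each with 100 µM AITC, 1 µM capsaicin and KCl, washing between them, since overlap with extract responders is informative even without blockers. Allow ten minutes between extract applications and analyse cells that stay high separately. Then repeat in two more mice.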